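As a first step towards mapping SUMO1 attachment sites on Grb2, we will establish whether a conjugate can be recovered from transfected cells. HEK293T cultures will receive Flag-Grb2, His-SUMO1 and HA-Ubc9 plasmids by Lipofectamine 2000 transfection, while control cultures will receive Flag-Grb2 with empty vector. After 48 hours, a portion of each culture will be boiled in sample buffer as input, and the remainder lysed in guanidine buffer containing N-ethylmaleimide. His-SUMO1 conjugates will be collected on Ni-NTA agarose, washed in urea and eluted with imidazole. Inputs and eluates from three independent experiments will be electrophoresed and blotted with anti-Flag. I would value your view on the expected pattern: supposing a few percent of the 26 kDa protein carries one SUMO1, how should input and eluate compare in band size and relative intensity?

The input samples all the Flag-Grb2 in the culture, whereas the nickel resin selects molecules carrying His-SUMO1. Guanidine and N-ethylmaleimide inactivate SUMO proteases, and the denaturing lysis and washes remove noncovalent partners, so a shifted Flag-reactive band in the eluate indicates covalent attachment. SUMO1 adds about 11 kDa of mass but usually shifts a protein by roughly 15–20 kDa on a gel.

One might ask whether tagged, overexpressed Grb2 is modified in a way that the endogenous protein is not. Flag does contain lysines, and abundant Ubc9 and SUMO1 favour conjugation. However, the tag lacks a classic SUMO consensus motif, and this step asks only whether a conjugate can be recovered from transfected cells. The extent of endogenous modification has no bearing on the size or enrichment of that conjugate, so the design suits its purpose.

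With a few percent modified, unmodified protein will outweigh the conjugate in the input by roughly 20- to 50-fold. The pull-down reverses that balance, although the absolute strength of the eluate band will depend on recovery and on how much is loaded. Loading a much larger share of the culture in the eluate lane should make the conjugate easy to see.

The input should therefore show a strong band at about 26–27 kDa, with a faint band at roughly 40–45 kDa that may need a long exposure. The eluate from the triple transfection should be dominated by that 40–45 kDa band, with little or no 26 kDa protein beyond any trace that sticks to the resin. Control cultures should show the strong 26–27 kDa band in the input and no shifted band in the eluate.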